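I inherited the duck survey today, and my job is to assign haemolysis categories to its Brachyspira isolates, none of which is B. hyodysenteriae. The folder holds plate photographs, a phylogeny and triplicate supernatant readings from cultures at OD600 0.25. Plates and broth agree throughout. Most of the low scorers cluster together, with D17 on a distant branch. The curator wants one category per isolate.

All these broth readings describe thin cultures. In *B. hyodysenteriae*, some strains look weak there and on agar, yet reach full activity when denser. I don't know whether these species do, so agreement isn't enough.

I'll pick a later harvest from growth curves and test both densities against matched strong and weak controls, beginning with D17 and one cluster member. Only isolates clearly below the strong reference both times get "weak". Any that catch up get "strong in capacity, density dependent". Until then, the low scorers stay unresolved.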